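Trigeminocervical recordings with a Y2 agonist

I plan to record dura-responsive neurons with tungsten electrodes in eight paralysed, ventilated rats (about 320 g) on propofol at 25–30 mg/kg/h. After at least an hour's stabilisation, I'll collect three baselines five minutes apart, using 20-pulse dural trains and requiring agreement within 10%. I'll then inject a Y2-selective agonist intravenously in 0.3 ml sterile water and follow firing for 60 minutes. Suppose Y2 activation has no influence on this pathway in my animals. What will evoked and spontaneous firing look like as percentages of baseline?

If Y2 activation does nothing here, any change would have to come from the injection or the passage of time. A 320 g rat has roughly 20 ml of blood, so 0.3 ml of water adds about 1.5%, and it is diluted in body water within minutes. It might cause a brief pressure blip or slight local haemolysis, but neither should alter central firing for an hour.

Drift would matter if anaesthetic depth were still changing or the stimulation were sensitising the neuron. However, you have a continuous propofol infusion, at least an hour of stabilisation and three baselines agreeing within 10%. Short trains delivered minutes apart also leave time for any wind-up to decay. Individual cells will wander, but there is little reason for eight to move far in the same direction.

Both measures should therefore stay near 100% of baseline throughout the 60 minutes. As a rough estimate, expect mean evoked firing of 90–110% and noisier spontaneous firing of 80–120%, with no consistent change after injection.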